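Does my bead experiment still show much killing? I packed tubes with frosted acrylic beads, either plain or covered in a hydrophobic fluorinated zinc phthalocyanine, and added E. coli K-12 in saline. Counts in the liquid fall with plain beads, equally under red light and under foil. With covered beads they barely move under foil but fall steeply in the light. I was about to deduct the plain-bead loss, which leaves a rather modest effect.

Leave that deduction out. Cells probably stick to the frosted acrylic, and a fluorinated coating can nearly stop this. Your foil-wrapped coated tubes show that the loss is essentially gone, so deducting it would understate killing.

Calculate log10(initial / final) for the lit coated tubes and subtract the value for the wrapped coated tubes. Because the plain beads behave alike in light and darkness, no lamp correction is needed. Credit essentially the whole fall to photosensitization and report the plain beads separately. To exclude light-induced attachment, also recover and plate bead-bound cells.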